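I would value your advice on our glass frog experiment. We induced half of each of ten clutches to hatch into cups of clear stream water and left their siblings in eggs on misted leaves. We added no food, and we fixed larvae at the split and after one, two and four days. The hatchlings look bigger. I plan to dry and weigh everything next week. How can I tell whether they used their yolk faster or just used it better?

Hold off on drying, because you need the guts intact to check a third possibility. Your hatchlings may have been eating. Apparently clean water can supply enough material for full guts and feces within two days, even as siblings out of water remain filled with yolk.

Start by photographing the underside of every specimen under a dissecting microscope, opening any belly you cannot see through. Record remaining yolk, foreign contents and feces separately, comparing hatchlings with unhatched siblings of the same age.

Then find the first age showing ingestion, and use only earlier samples for your yolk question. For each clutch and treatment, the rate is dry yolk lost per day, and the efficiency is dry tissue gained divided by dry yolk lost. Keep other gut contents out of both masses.

If the size gap opens only after foreign material appears, write that larvae grew more in water and that yolk use, incidental feeding or both could be responsible. Support for this concern is qualitative and from one species, and even full guts would not prove that feeding caused the difference.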